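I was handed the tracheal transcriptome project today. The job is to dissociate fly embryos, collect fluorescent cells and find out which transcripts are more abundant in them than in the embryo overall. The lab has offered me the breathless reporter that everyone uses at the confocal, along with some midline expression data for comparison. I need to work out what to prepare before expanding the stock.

I recognise trachea by shape, but the sorter will only see brightness. With breathless, that probably brings me amnioserosa, lateral ectoderm and endoderm too, and my midline data cannot remove those. I should therefore find a narrower enhancer, or two labels sharing only the trachea. Constructs may differ, so I'll inspect each, including ours, across whole embryos at high gain at all my stages. Then I'll do a small sort and compare tissue markers with whole embryos by qPCR. Any label that enriches another tissue's marker as much as trachealess is out.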